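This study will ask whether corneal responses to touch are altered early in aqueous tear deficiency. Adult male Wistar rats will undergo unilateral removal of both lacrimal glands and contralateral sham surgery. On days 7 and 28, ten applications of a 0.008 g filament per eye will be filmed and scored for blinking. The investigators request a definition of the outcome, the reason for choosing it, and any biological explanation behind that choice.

**Outcomes.** Blinks during pressure and immediately after release will be scored separately, using a fixed hold and release window. On both days we will report the percentages of applications with a pressure blink, a release blink and either, the last counting each application once. Release blinks will be compared with blinks in unstimulated windows of matching length.

**Rationale.** On day 7, dry eyes blink less than sham eyes during pressure but often blink on release, which is rare in sham eyes. Pooling therefore presents a reduced pressure response as hypersensitivity. By day 28, pressure and pooled scores both exceed sham.

The biology is less well understood than the pattern. The fall in pressure blinks coincides with loss of epithelial nerves. That loss might reduce sensation, although the response might instead be delayed until after release. The cause of release blinks is unknown, and neither score is established as the true measure of sensitivity.

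**Decision rule.** Paired eyes will be compared with and without release blinks on each day. Concordant results will be reported with the scoring rule. Discordant results will both be presented, and the pooled score alone will not support a finding of hypersensitivity.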